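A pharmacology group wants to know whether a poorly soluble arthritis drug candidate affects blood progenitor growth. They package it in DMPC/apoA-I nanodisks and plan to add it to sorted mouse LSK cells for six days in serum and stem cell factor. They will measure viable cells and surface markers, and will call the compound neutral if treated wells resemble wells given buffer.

**1. Would matching buffer show that the drug is neutral?**

No. Unloaded disks can increase both total cells and absolute LSK numbers. That gain could conceal inhibition by the drug, or make an inactive drug look stimulatory.

**2. Could the group predict the vehicle's behavior from HDL biology or a signaling assay?**

Neither is reliable. HDL restrains progenitors mainly in mutant or fat-fed mice and under LDL stimulation, which differ from normal cells given disks alone. Disks can also promote growth with no detectable β-catenin stabilization. The evidence for this is narrow, so the group should count cells across several empty-disk doses for all six days.

**3. Which comparison isolates the drug's added effect?**

Divide counts with drug-loaded disks by counts with empty disks matched for lipids, apoA-I, dose, leftover detergent, and feeding. A ratio reproducibly below one indicates inhibition. Divide empty by buffer to measure the vehicle's effect. Do both for viable totals and LSK numbers (viable total × LSK fraction of viable cells), pairing conditions within independent experiments.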